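A microbiologist delivering DNA by bacterial mating would assume that more donors mean more edited recipients. But my reading says that standard vectors lack the gene that limits repeat mating, so surplus donors can kill recipients and lower the count.

Polymer chemists meet something similar with the linker 1,3-diaminopropane. An excess makes their networks soften at a lower temperature, probably because linkers attached at one end curl into rings instead of joining chains. I see different mechanisms with one pattern, in which an essential input becomes counterproductive.

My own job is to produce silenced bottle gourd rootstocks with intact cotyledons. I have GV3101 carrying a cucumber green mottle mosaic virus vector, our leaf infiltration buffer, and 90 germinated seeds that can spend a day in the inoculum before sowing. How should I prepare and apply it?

My bacteria correspond to the donors or linker, and silenced seedlings to the useful product. A generous inoculum could therefore leave me short of rootstocks. Unlike the mating case, this one has no established cause or known protective gene, so dose is what I can adjust.

The analogies can't give me a number. It is a particular finding, on limited evidence, that soaked bottle gourd peaks near OD600 0.4, and that the leaf density of 1.0 cuts success about fourfold. I'll dilute to 0.4 in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, soak for one day, and sow. I'll start without vacuum or surfactant, and check phytoene desaturase controls for bleaching three weeks later.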